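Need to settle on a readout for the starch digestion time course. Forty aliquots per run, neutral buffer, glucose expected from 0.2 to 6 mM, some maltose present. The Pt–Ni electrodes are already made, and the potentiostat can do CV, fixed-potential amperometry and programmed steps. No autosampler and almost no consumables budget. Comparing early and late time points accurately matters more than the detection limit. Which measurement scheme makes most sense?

I'd use fixed-potential amperometry on aliquots diluted into NaOH, since nickel needs alkali and platinum drifts in neutral buffer.

1. Stop each aliquot immediately with five minutes in boiling water, then chill it.
2. Condition the electrode by cycling in 0.1 M NaOH until stable.
3. Dilute each aliquot tenfold into that electrolyte just before measuring, and read unstirred at +0.55 V versus Ag/AgCl after 60 seconds.
4. Randomise the order so drift cannot mimic digestion, recheck a matrix-matched standard every five samples, and subtract a starch blank.

Maltose also responds, so run a maltose standard and report glucose equivalents. For glucose alone, you need a glucose oxidase assay, even if only at a few time points.

If you must stay neutral, dilute into your linear range and apply −0.9 V for 20 seconds, unstirred, so platinum makes hydroxide locally. Immediately scan from 0 to +0.8 V and back, then hold at −0.2 V for 60 seconds before changing solution. This hold limits falling readings, probably by releasing gluconate from nickel, whereas 0 to +0.2 V can worsen them. Tune it on repeats of your highest standard.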